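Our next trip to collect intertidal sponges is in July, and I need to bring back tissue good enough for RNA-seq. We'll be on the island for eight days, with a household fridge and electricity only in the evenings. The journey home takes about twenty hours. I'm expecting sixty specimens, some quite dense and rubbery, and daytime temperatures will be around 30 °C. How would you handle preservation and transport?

I'd use RNAlater, which protects RNA for about a day at 37 °C, a week at 25 °C and a month at 4 °C. Your main risks are heat and poor penetration into the rubbery specimens.

1. Pack duplicate tubes prefilled with 5 mL, plus enough for one change, about 1.5 litres altogether.
2. Keep sponges in seawater and preserve within minutes. Remove epibionts, blot, and add at most 0.5 g per tube. Slice under 5 mm thick, or 1 to 2 mm for dense specimens, using clean blades. Take a photograph and ethanol voucher too.
3. Carry tubes in a chilled cooler and refrigerate that evening. Replace the solution within 24 hours, since seawater dilutes it.
4. Fill the fridge with water bottles, keep it shut while unpowered, and freeze gel packs if it can manage that.
5. Travel with the coldest packs in a good cooler. Twenty hours is fine even if they thaw. Check permits and airline rules beforehand, especially for ethanol.
6. At home, drain and store at minus 80 °C.

Before July, trial a rubbery sponge through nine days of similar temperatures and check RNA integrity. If it extracts poorly, try homogenising in DNA/RNA Shield. A charged dry shipper is better still if you can transport one that holds for two weeks.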